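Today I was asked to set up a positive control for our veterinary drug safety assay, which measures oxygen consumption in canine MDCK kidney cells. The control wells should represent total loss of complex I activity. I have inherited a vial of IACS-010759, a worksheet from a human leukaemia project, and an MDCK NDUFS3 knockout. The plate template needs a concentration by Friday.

Copying the worksheet's concentration is the natural first move, but requirements can shift severalfold or more between models, and I cannot predict these dog cells. I'll run a broad dilution series into the tens of micromolar. At each dose, I'll take the optimised FCCP rate minus the rotenone/antimycin rate, divided by that difference for vehicle. The lowest dose giving approximately zero becomes my candidate. Its size won't tell me whether it is selective. I'll accept it if knockout growth matches vehicle over 72 hours with pyruvate and uridine.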